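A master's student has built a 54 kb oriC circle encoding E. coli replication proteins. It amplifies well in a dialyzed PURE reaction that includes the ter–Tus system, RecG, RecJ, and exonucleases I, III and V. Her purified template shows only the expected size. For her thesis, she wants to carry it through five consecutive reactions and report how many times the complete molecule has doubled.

Question 1. Does sharing proteins oblige her to use droplets?

No. Smaller circles replicate faster, but they must arise before they can compete. They probably come from large circles breaking and being religated during the reaction. Reducing those events can preserve a short bulk series, so predicting certain collapse skips a step.

Question 2. What should she change before starting?

She should include 8% (w/v) dextran 200,000 in both the reaction and the dialysis buffer throughout. Her accessory enzymes alone do not prevent smaller byproducts. She should also keep a control without dextran for three rounds or more, because both may initially look clean.

Question 3. How does she count doublings, and what can she claim?

She divides full-length supercoiled output by input, dilutes by that factor, and sums log2 of the factors. Steady amplification without accumulating smaller bands supports maintenance over those five rounds only. She should sequence the endpoint, since origin mutations leave size unchanged. Success would neither prove the mechanism nor exclude rare deletions.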